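When injected and oral vancomycin lower the same metabolites in rats, it is easy to conclude that gut bacteria aren't involved, since injection supposedly bypasses them. But some injected drug may reach the intestine in bile. Whenever a control produces the effect too, agreement with it cannot establish absence.

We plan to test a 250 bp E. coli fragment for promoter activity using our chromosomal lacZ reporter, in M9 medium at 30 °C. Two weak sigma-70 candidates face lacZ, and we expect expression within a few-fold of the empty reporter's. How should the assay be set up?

The empty reporter is our injected arm: nominally negative, yet giving signal that an insert might remove. A functioning fragment could equal it and be wrongly discarded, so equality leaves the question open. Whereas the rats need a vehicle for each route, we need a promoter-dead copy of the fragment.

1. Locate candidate −10 elements on both strands, preferably from mapped start sites.
2. Change each −11 adenine to thymine, leaving length and junctions alone.
3. Make both single mutants and the double. Only the double is the baseline, because silencing one promoter can release its neighbour.
4. Assay these alongside the intact and empty strains.
5. Score the fragment as active if it reproducibly exceeds the double mutant, even if it never exceeds the empty reporter.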